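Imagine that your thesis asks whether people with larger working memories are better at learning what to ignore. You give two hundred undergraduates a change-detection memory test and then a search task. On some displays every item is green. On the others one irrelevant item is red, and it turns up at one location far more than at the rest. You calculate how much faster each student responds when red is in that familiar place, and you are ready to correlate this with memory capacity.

Before you do, think about a student who hardly notices red. How much time can she save by learning where it appears? Almost none, however well she learns. Your score partly measures how strongly red captures attention, and it inherits whatever relationship capture has with memory.

That is why you need the all-green displays. Using mean correct response times, define capture, C, as rare-location minus all-green. Define suppression, S, as rare-location minus familiar-location. Deal the rare-location trials into two piles, one per score, or common noise will exaggerate their relationship. Memory is Y.

Now ask whether these measures rank people consistently. Split the trials randomly within conditions, correlate the halves, repeat thousands of times, and correct the average with 2r/(1 + r).

Then look at odd trials plotted against even trials, and at one visit against another if you have two. You may see a shapeless cloud with a few distant points holding up the whole line. Identify them with robust distances from the minimum covariance determinant, having fixed a threshold in advance, say a squared distance of 13.8. Those people may really be unusual, so show reliability with and without them.

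Next comes the adjustment:

r(SY given C) = (rSY − rSC × rCY)/√[(1 − rSC²)(1 − rCY²)].

Put this beside the raw correlation, each with its interval. Better still, model the three conditions and memory hierarchically, with correlated participant effects, and calculate it for every posterior draw, since noisy capture scores give an incomplete adjustment. Then do both correlations again without the outliers.

Your thesis may claim a link with learning only if it passes both tests. If it vanishes on adjustment, you cannot tell learning from distractibility. And your expected correlation is capped at the square root of the product of the reliabilities of S and Y, so finding nothing with an unreliable score settles nothing. Our knowledge here rests largely on one version of this task, which is another reason to inspect your own data.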